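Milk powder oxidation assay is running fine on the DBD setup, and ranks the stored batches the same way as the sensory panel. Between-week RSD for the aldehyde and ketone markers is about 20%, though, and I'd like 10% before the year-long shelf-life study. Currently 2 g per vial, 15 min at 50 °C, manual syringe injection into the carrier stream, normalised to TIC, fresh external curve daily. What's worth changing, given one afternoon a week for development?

I'd replace TIC normalisation with an internal standard first. The TIC moves with background, moisture and oxidation itself, so dividing by it can add variation and flatten real changes. A standard in the vial corrects for injection volume and source drift together.

Deuterated hexanal is the natural choice for the aldehydes, ideally with a labelled ketone for the ketones. Add about 10 µL in a low-volatility carrier such as fresh MCT oil, at a level giving a signal similar to a mid-range sample. Put it in the calibrants too, and check that its ions are clear in unspiked powder.

I'd spend the afternoons like this:

- First, reprocess existing data without TIC normalisation, and with one pooled calibration. If the pooled curve does better, daily standard preparation is adding noise, so switch to single-use frozen stock aliquots. Then run six replicate vials. An RSD near 20% points to sampling, while one near 5% points to calibration, drift or changing material.

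- Next, introduce the internal standard and compare six replicates with and without the correction.

- If your carrier is dry cylinder gas in a closed line, try humidifying it. Very dry gas can make protonation in an active-capillary source energetic enough to fragment small ketones, and possibly your aldehydes, so stray moisture may shift the response. Bubble a fixed three quarters of the flow through pure water upstream of the injector, allow ten minutes to settle and compare replicates. If it helps, recalibrate and recheck your marker ions and the sensory ranking.

- Then tighten the injection. Use a gastight syringe warmed to about 60 °C, with a fixed volume and speed, one draw per vial and a flush between samples. Stagger the vials so that each gets identical heating. If scatter persists, a heated loop valve is the next step.

- Finally, compare 15, 25 and 35 minutes at 50 °C, and use the shortest time near the plateau. I'd avoid going much hotter, which can generate oxidation products in the vial. If powder moisture varies or the spike equilibrates poorly, try a slurry with a fixed amount of water, then recheck the sensory ranking.

Start one thing now: homogenise a moderately oxidised batch and seal enough single-use portions for the year, under nitrogen and ideally at minus 80 °C. Run three each session, warming them before opening. Confirm 10% over four weeks, then lock the method and run study samples in triplicate.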